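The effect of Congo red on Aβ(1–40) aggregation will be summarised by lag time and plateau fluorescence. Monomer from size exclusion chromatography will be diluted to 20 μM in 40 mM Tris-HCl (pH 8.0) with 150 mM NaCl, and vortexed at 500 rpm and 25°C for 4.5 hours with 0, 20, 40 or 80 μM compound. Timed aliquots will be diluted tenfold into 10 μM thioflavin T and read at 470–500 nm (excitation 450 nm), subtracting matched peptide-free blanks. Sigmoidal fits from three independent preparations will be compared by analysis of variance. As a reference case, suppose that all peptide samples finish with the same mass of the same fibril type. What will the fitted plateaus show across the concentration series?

Equal fibril mass should give equal plateaus only if each sample yields the same fluorescence per fibril. After dilution, I have 2 μM peptide, 10 μM thioflavin T and 0, 2, 4 or 8 μM Congo red, so I need to consider what that carryover does.

Congo red absorbs at both the excitation and emission wavelengths. At 8 μM, I estimate absorbances of roughly 0.2 and 0.35 per centimetre, enough to remove about half the signal in a standard cuvette. Subtracting a matched blank removes additive background but cannot restore this lost light.

Congo red also binds fibrils, where it can displace thioflavin T and quench bound dye. With roughly micromolar or tighter affinity and one to four molecules per peptide, it should remain a substantial competitor despite dilution. Peptide-free blanks cannot reproduce that effect.

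I therefore expect the fitted plateaus to fall markedly as Congo red rises, mimicking inhibition despite identical fibrils. The highest concentrations may leave too little signal for reliable lag times. I would add Congo red to aliquots of one preformed fibril batch just before reading to measure the interference, and assess aggregation independently by sedimentation and HPLC of the remaining soluble peptide.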